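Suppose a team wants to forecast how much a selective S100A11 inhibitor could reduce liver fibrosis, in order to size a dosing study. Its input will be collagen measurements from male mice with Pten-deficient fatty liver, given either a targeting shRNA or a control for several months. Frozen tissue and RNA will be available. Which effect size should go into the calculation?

The natural choice is control collagen minus knockdown collagen, with qPCR vouching for specificity. Call that difference D, and consider how it arises.

Within a month, the shRNA lowers both S100A11 and, partly, S100A10 protein. S100A10 mRNA stays normal, and short cultures keep the protein. Hence D = A + B, where A is the benefit with S100A10 held normal and B is whatever its loss adds.

S100A10 silencing reduces diet-induced fibrosis, so B may be positive, though it could be zero. For tumor number, which that silencing raises, B may be negative. For fat, even the sign is disputed between labs and needs measuring with S100A10-only knockdown in the same model.

One difference cannot determine two unknowns. Blot both proteins in seven or eight livers per group, at one month and at the end. If S100A10 is unchanged, D estimates A. Otherwise, seek an equally strong shRNA that spares it, or failing that, restore S100A10 during knockdown and recalculate the difference.

Size the study from A, and blot the inhibitor-treated livers too.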